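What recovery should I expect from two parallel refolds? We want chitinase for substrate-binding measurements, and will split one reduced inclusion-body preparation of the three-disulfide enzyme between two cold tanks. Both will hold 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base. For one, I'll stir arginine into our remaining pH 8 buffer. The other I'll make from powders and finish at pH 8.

Your tanks share an ingredient list, but only one is adjusted after the last addition. Preparations like that aren't duplicates, because one keeps whatever the addition does to the solution, helpful effects included, and the other loses it.

The first tank will sit near pH 10–10.5 and the second at 8. I'd expect more precipitate and less activity from the second, which you might mistake for erratic refolding. Alkalinity probably aids repulsion and disulfide exchange, but with qualitative evidence from just one chitinase, I can't give you a yield.

Since titrating back can remove part of the protection, make this comparison deliberately before risking half your protein. Add 8.71 g/L free base to buffer already at pH 8.0, record the cold pH, and keep it untitrated. Lower separate portions to 9 and 8 with HCl, and dialyse a small bag in each. Fill both tanks with whichever gives the most total activity at a shared assay pH.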